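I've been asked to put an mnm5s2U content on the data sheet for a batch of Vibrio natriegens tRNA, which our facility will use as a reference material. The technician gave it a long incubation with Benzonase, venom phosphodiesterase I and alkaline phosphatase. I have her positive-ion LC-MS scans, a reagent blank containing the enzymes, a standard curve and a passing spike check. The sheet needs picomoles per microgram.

These peaks arise when enzymes cut residues out of RNA, and that cutting can leave some mnm5s2U as an unidentified species 154 Da heavier. A free spike bypasses the cutting, so it can't reassure me. I'll look throughout the chromatogram for m/z 458.1 ±0.2, alongside the nucleoside (304.096) and dinucleotide (610.121), checking isotopes, base fragments and the blank. Content comes from adding all three areas, each divided by its own response factor. With only qualitative evidence, I can't borrow a correction. If the extra forms are sizable and uncalibrated, the sheet will say "at least."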